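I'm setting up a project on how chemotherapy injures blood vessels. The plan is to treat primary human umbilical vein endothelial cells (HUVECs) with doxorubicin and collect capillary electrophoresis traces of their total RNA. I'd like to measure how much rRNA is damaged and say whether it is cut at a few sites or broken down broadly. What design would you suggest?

An rRNA fragment pattern can reflect a culture's infection status as well as its treatment. In A2780 cells given doxorubicin, where this effect is established, Mycoplasma replaces the normal diffuse fragments with a few discrete bands. Peak shape alone is therefore a poor basis for your conclusion, and a cheap test belongs in your design.

Doxorubicin does degrade rRNA in HUVECs. Start with 1–10 µM for 24–72 hours, extracting untreated controls alongside. Smearing that grows with exposure while controls stay intact points to treatment, though it does not exclude infection. For doses leaving more than 5 ng/µL of RNA, divide all abnormal peak area, diffuse signal included, by the summed 28S and 18S areas, then normalize to matched controls. Count cells separately to assess killing.

Before interpreting shape, run a Mycoplasma PCR on those same cultures, with positive and negative controls. If they are positive, repeat with a never-infected lot. If they are negative, report smearing as diffuse degradation and follow up sharp, treatment-dependent peaks as candidate cleavage products.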